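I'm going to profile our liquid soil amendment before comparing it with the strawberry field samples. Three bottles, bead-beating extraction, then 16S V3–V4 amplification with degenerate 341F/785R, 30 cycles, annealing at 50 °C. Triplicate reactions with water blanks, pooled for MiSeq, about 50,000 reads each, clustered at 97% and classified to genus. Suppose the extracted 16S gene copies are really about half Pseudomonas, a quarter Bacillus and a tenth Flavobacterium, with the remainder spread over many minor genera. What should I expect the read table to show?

Once extracted, each 16S template simply melts, meets a primer and is copied. Spore toughness and gene copies per cell no longer matter, because your proportions already describe the extracted copies.

A template could fall behind if it paired poorly with a primer at each annealing step. However, degenerate 341F/785R matches typical Pseudomonas, Bacillus and Flavobacterium well, and 50 °C is forgiving of occasional mismatches. To erase the twofold lead of Pseudomonas, Bacillus would need a sustained advantage of roughly 3% per exponential cycle. Some drift is plausible, but these similar-length, moderate-GC amplicons give no particular reason to expect that reversal, much less the loss of a major genus.

In the late cycles, abundant products increasingly reanneal, and unfinished strands can prime on other templates. Thirty cycles may therefore flatten the proportions slightly and create chimeras, which you should filter out, but this mainly affects the rare tail.

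Expect the table to broadly reflect your extract, with Pseudomonas first at roughly 25,000 reads, Bacillus second at roughly 12,500 and Flavobacterium near 5,000, before filtering losses. Shares may shift by several to ten percentage points, and the remaining 15% or so will be scattered over minor genera. That is a sound genus-level profile to compare with field samples processed the same way.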